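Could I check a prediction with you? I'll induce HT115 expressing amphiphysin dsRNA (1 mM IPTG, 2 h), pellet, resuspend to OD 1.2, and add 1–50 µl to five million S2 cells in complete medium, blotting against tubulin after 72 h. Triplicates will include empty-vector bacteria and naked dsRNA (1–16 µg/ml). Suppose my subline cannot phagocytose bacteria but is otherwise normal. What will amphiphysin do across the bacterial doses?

HT115 keeps its dsRNA inside the cell, so delivery depends on S2 cells engulfing the bacteria, whereas naked dsRNA enters by endocytosis. Could leakage feed that second route? Your top dose is roughly 50 million bacteria, holding perhaps a few tenths of a microgram of dsRNA altogether. Pelleting removes what was already free, and only a fraction of the remainder should escape into the medium. That's well below your lowest naked dose, so I wouldn't expect appreciable silencing from it.

Amphiphysin relative to tubulin should stay essentially flat from 1 to 50 µl, matching the empty-vector controls. Naked dsRNA should still give dose-dependent knockdown, confirming that the cells' RNAi machinery works.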